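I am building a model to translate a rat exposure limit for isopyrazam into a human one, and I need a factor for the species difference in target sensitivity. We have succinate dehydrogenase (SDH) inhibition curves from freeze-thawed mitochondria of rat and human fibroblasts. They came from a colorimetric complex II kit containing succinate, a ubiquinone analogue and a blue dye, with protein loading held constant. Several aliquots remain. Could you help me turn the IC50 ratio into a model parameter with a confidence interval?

Use those aliquots to obtain a new ratio first. The kit's ubiquinone analogue competes with isopyrazam. Under simple competition, each IC50 equals Ki × (1 + [Q]/Km), and rat and human Km need not agree. Both potencies can therefore be understated and their ratio distorted, which no confidence interval would reveal.

1. Change to succinate:cytochrome c reductase with no added quinone, so that the membranes rely on their own. Prepare 20 mM phosphate (pH 7.6), 0.1 mM EDTA, 10 mM succinate, 1 mM cyanide and 3 µM rotenone, without antimycin.

2. Bring rat and human samples to comparable uninhibited SDH activity. Otherwise a difference in activity per milligram could enter your model as a difference in sensitivity.

3. Incubate with succinate before adding isopyrazam, then incubate again. Hold DMSO fixed across a series running from nanomolar to several hundred micromolar, or as high as stays dissolved.

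4. Initiate with 40 µM oxidized cytochrome c and monitor 550 nm. Remove the background measured with 10 mM malonate. Estimate IC50 and slope h from v/v0 = 1/(1 + ([I]/IC50)^h), taking v0 from vehicle reactions.

5. Run both species again with 20 mM glycerol-3-phosphate in place of succinate. This tests the same endogenous quinone and complex III independently of SDH. Call your parameter an SDH factor only if these IC50s lie far higher, as a rule more than tenfold.

6. Trace any inhibition of that route by assaying its dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase, whose added quinol makes its IC50 approximate. If either control approaches the succinate IC50, acknowledge that both complexes may be involved.

7. Since the size of the competition at SDH is poorly established, add 80 µM decylubiquinone to vehicle and partly inhibited samples. Expect percent inhibition to decline.

Then calculate the difference in mean log IC50 across independent preparations, and back-transform it and its confidence limits. This ratio compares coupled pathways under your assay conditions. It cannot set an exposure limit alone, because uptake and metabolism also matter. If the model requires Ki, use a defined quinone titration, as you would for purified enzyme or a defective or more sensitive complex III.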